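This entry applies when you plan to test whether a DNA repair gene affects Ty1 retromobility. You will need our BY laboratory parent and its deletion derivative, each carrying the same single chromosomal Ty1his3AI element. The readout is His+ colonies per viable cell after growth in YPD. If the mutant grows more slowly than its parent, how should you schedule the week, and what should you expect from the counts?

Expect the counts to depend on growth history as well as genotype. For reasons still unsettled, the His+ fraction does not reliably accumulate as a culture ages.

1. Start replicate cultures at 5,000 cells/mL and keep them at 20°C. A shared starting density makes doublings easy to compare.
2. Collect the parent in mid-exponential phase, at around two days. Waiting four days, into early stationary phase, can cut the apparent rate about sixfold. Expect thinner cultures at the earlier time, and pellet more volume if needed.
3. Let the mutant continue until it reaches a similar density. Stopping both at the same hour would leave it with fewer doublings.
4. Spread selective and viability plates as soon as each sample is taken. Do not refresh an overgrown culture overnight at 30°C, since regrowing stationary cells can reduce their His+ fraction substantially.
5. Enter the phase and doublings beside every result. Call any calculated rate apparent, because the higher exponential value is not proven to be closer to the real insertion rate.

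If a culture saturates before you can sample it, start that culture again.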